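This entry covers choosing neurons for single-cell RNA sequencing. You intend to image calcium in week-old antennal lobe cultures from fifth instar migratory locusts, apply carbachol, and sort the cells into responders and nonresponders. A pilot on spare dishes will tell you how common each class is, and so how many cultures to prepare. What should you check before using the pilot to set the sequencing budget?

The main risk is a false nonresponder class. A number of familiar AM ester dyes produce little usable cytosolic signal in cultured migratory locust neurons. With a recipe taken from another insect, you may pay to compare groups that differ only in whether the indicator worked.

1. Use Cal-520 AM for the pilot and the collection dishes. This choice matters most, as the dye gives clear cholinergic responses in your type of culture.
2. Wash for 10 minutes in L15 plus 10 mM HEPES, pH 7.3. Load in that medium with 8 µM dye for 90 minutes at 30 °C.
3. In the pilot, record baseline, vehicle and 10 µM carbachol. Finish with 5 µM calcimycin in calcium-containing medium, which raises calcium without needing receptors.
4. Classify only cells that clearly react to calcimycin. Describe those lacking a carbachol signal as having no detectable response, since the ionophore does not establish sensitivity to small transients. Leave cells that react to neither unclassified.
5. If you want another dye, first prepare sister dishes with that dye, Cal-520 or nothing. Wait as long as a normal session lasts, then run step 3. Require diffuse fluorescence and carbachol and calcimycin signals well above vehicle and unloaded controls. Keep the alternative if it meets those conditions and finds about as many responders as Cal-520. Otherwise, take Cal-520 if it meets them. This exposes a failing dye without explaining why it fails.
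6. If neither qualifies, inspect loading, cell health, reagents and optics, then repeat the pilot.

Calcimycin can itself alter gene expression, so when you apply the same final check to collection dishes, keep exposure brief and equal for both classes and collect promptly. Base the budget on the numbers of classifiable cells per pilot dish.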